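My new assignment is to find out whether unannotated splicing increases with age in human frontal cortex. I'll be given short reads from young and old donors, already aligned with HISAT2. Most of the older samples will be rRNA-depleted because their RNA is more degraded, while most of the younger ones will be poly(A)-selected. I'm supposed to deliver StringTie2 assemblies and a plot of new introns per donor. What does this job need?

Before anything is assembled, I need to run EASTR on every BAM. HISAT2 reports false introns between nearby look-alike repeats, and in cortex the suspect share of spliced alignments is five to eight times higher with depletion than with poly(A) selection. Depletion is concentrated in my older donors, so I could plot an aging trend made of alignment errors.

My instinct would be to trust canonical junctions shared among donors, but these errors can meet both conditions, and some are annotated. What I need is EASTR's test of whether the 100-base windows around the two splice sites match, together with its count of genomic copies. Realigning with stricter settings wouldn't gain me as much.

I'll assemble its filtered output, expecting unannotated introns to drop by some 5–20%, and apply my usual support checks to the rest. I'll keep the flagged list in case a real junction is on it, and tabulate flagged fractions by age group and preparation. Then I'll recount distinct junctions at matched depth. I'll report an age effect only if it survives filtering and holds among libraries of the same type.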